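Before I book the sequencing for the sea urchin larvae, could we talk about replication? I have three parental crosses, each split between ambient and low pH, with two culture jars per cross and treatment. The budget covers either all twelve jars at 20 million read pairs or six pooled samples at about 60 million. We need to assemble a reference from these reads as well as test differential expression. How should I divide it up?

Sequence all twelve jars at 20 million pairs. That is adequate depth for gene-level expression, and the combined 240 million pairs are plenty for a larval assembly. Pooling would buy some rare transcripts, but you could no longer measure jar variation or identify and drop a bad culture.

You still have only three genetic replicates. In DESeq2, a design of cross plus treatment tests the pH effect within these families. For claims about the wider population, sum the jar counts and run a paired analysis of the six totals, or use a mixed model allowing the response to vary by cross. Expect to detect mainly moderate to large, consistent changes. I would pool only if single jars yield too little RNA.

Book stranded poly(A) libraries with 150 base paired reads, balance extraction batches across treatments and crosses, and multiplex everything together. Build one normalised Trinity assembly, quantify with Salmon and group transcripts with Corset. Urchins are highly polymorphic, so if the assembly is badly fragmented, try assembling one cross with both treatments.

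Fix and stage a few dozen larvae from each jar at harvest if you still can. Low pH often slows development, and you will want to distinguish that delay from a direct response.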